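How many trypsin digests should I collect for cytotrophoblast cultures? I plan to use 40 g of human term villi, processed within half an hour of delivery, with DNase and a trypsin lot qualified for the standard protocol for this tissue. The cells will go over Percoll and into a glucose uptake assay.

Best answer: Tissue deterioration is the usual fear, but half an hour is prompt enough.

Choosing when to stop also means choosing what to throw away, which matters if the wanted material sits mainly in the leftovers. A hard spin of brain extract can remove much of the amyloid signal, probably by pelleting loose plaque fragments. Likewise, with early rhesus villi in mild trypsin, stopping at three rounds abandons the plentiful, purer trophoblasts of rounds 4–8.

That loss requires the useful cells to emerge after collection ends. You have human term villi, for which the long-established schedule releases ample cytotrophoblasts in three digests, and your enzyme is qualified for it. Run the standard three 30-minute digests, quench each with serum, pool them and load your gradient.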